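A compound that never reaches its target looks just like one that does nothing. Botanists meet this when spraying plants that are sterile for lack of the hormone jasmonate. Even the hormone's known active form can fail to restore fertility, possibly because this polar, nonvolatile molecule can't get inside closed buds. Volatile methyl jasmonate succeeds. Any such replacement experiment tests the journey as well as the molecule.

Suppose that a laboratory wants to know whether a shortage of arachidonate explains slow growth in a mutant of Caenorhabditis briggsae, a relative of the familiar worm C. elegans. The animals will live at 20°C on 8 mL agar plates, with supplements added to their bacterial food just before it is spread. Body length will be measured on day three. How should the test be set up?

Here too, something missing internally is being supplied from outside, and its chemistry may decide whether it arrives. Food takes the place of spray, and the worm's membranes take the place of the bud. If too little crosses, the animals stay small, and a correct explanation gets discarded.

The plants can't tell us which form to buy, since volatility may be what helps there. The useful fact comes from C. elegans. When fed this way at 50 µM, methyl arachidonate reduces larval arrest in a deficient strain, whereas the free acid gives no clear benefit. The ester probably crosses membranes better. The evidence is narrow, and in another species the advantage is only a suspicion.

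The laboratory should therefore start with the methyl ester, dissolved at 100 mM in ethanol. Adding 4 µL to each plate's food gives 50 µM over the agar volume. Parallel plates with free acid and with ethanol alone should show whether form matters. If growth doesn't improve, the next step is to measure the lipid or its products in washed worms before ruling arachidonate out.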